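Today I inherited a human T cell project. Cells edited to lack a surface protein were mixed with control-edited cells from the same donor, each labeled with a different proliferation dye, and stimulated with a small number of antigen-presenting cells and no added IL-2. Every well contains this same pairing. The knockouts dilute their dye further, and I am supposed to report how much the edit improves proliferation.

Both populations depend on the same scarce stimulation and cytokines, so the control cells could be dividing poorly because of their company. None of these wells shows me what they would do beside ordinary cells.

I will split one reference preparation per donor between equal numbers of knockout:reference and control-edited:reference wells, holding dyes, ratio, density and stimulation constant. Then I will plot the highly divided fraction of all four populations.

I need two differences, with confidence intervals based on independent donors. Knockout minus its control-edited counterpart tells me what the edited cells gained in competition. Reference beside knockout minus reference beside control tells me what happened to the bystanders. Subtracting the second from the first gives the corrected advantage, but quoting only that would count bystander suppression as improved proliferation.

I am extrapolating from limited mouse B cell evidence, so I will check that any shift recurs across donors and that the two populations in control wells agree. Unmixed wells will show whether the benefit requires competitors. Meanwhile, I can report only a relative advantage.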